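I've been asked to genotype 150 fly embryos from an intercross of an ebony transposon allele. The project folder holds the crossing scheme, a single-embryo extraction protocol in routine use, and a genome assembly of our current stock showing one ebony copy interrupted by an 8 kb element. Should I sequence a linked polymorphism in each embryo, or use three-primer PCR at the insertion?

Tiny samples don't trouble me, since that extraction is routine here. Targeting a transposon in ebony does give me pause, because an assay designed from a description can miss what a stock really carries. With e^1, the annotated exon 2 site can give a wild-type-sized band, making homozygotes look like carriers or wild type. That is unexplained and varies between labs, so e^1 users need to check dark adults or choose the roughly 500 bp e^11 deletion.

The danger requires an unverified lesion, however, and mine has been sequenced in this very stock. Three-primer PCR is appropriate, and sequencing every embryo would add needless work.

I'll design two flanking primers and one transposon primer from the assembly, with easily separated products and an extension too short for 8 kb. With the usual controls alongside, I'll score flanking band alone as wild type, junction alone as homozygous, and both as heterozygous.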